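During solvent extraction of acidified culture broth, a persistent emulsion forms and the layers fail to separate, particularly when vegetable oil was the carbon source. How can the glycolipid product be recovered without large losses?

Centrifuge the emulsion in solvent-resistant tubes at 3,000 to 5,000 g for 10 to 15 minutes. If it persists, add sodium chloride to about 10% and more ethyl acetate, then spin again. Freezing and thawing also helps. Keep and re-extract the interface, which holds much of the product.

Residual oil and cells are the usual causes, so next time spin out the cells before acidifying, and wash the supernatant with hexane at about pH 7 to 8, where rhamnolipids stay aqueous. Then adjust to pH 2 to 3 and extract three times with equal volumes of ethyl acetate, inverting gently.

For stubborn batches, chill the acidified supernatant overnight, centrifuge and extract the precipitate instead. Check every phase by TLC before discarding it, especially with neutral glycolipids, which can follow the oil.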